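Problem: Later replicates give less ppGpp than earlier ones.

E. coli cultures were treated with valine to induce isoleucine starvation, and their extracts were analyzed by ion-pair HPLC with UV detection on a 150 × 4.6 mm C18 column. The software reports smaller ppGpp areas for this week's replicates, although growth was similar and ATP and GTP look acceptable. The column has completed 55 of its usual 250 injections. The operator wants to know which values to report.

Inspect a fresh ppGpp standard before accepting either set. Look for a sharp component overlapping a flat one, which can develop after 30–50 injections. Software that captures only the sharp component reports too little, and there is no established correction factor.

Divalent metals collecting on the column and binding phosphate groups are the likely cause. Water and organic solvents clear them poorly, so the main remedy is regular chelation.

1. Check that the manufacturer allows pH 8.
2. Displace the running buffer with 20 mL of 5% acetonitrile.
3. Pass 20–30 mL of 50 mM EDTA, pH 8.0, through the column.
4. Without delay, clear it with 30 mL of 5% acetonitrile. Leftover EDTA would precipitate in strong organic solvent.
5. Carry out the normal organic wash, then restore the ion-pair reagent until retention stops drifting.
6. Reinject the standard. If its shape recovers, rerun the affected extracts. If it does not, investigate column damage.
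7. Repeat the wash every 20–25 injections. Log the standard's area, width and symmetry every ten, and wash sooner if it deforms.

The evidence for this timing is limited, and the volumes are suggestions, so let your log guide you. Start that log on day one with future columns.

Next, add expected amounts of ppGpp and pppGpp to an extract. Even after cleaning, induced ppGpp may ride on a raised baseline, while basal ppGpp and pppGpp may be missing altogether. If so, reserve C18 for housekeeping nucleotides and use a 5 µm, 150 × 4.6 mm strong anion-exchange column for these two. Elute isocratically at 1.5 mL/min with 0.36 M ammonium phosphate, pH 3.4, containing 2.5% acetonitrile, and read at 252 nm. Allow about five OD600 units of cells for basal levels. Confirm peak identity with spikes every 10–20 runs, because retention shortens as this column ages.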